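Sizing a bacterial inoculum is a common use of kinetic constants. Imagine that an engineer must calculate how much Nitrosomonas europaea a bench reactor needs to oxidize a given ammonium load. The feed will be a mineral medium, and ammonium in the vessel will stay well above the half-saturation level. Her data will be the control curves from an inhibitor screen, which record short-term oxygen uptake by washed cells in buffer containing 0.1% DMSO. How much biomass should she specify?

The required biomass is the load divided by the specific rate, v = Vmax × S/(Km + S), where S is the ammonium concentration and rates are expressed as ammonium oxidized. At high S, the answer depends almost entirely on Vmax.

The screen's solvent depresses both Vmax and apparent Km by about a third in such assays. The errors nearly cancel at low S, but here she would specify about half as much biomass again as the solvent-free rate calls for. Nothing in the quality of the fit would expose this.

Because laboratories obtain different results, she should measure the shift instead of scaling the answer by a fixed factor. She should divide independent cultures between buffer with and without DMSO, at one pH and temperature, and fit saturating curves to each. She then compares the confidence interval for each parameter's change with the error her design can tolerate.

The original controls remain valid for assessing the screened compounds. Unless both intervals fall within tolerance, however, she should size the inoculum from the solvent-free constants.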